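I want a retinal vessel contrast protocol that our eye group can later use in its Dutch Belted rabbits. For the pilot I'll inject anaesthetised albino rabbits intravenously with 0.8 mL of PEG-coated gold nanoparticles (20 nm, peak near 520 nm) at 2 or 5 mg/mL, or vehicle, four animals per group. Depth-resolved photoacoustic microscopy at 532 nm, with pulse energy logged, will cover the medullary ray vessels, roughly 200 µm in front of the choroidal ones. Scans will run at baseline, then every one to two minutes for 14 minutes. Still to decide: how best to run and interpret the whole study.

Dutch Belted eyes contain melanin, which absorbs strongly at 532 nm, so would an albino pilot transfer? The pigment lies in the pigment epithelium and choroid, behind the medullary ray vessels, and light reaches those vessels first. A 200 µm separation delays the deeper signal by roughly 130 ns and is several times a typical axial resolution of tens of micrometres. Depth gating should therefore exclude melanin from the retinal measurement.

I will randomise animals, hold anaesthesia and temperature steady, and take repeated baselines. A blinded analyst will gate the same retinal vessel segments in every scan, divide amplitude by pulse energy and express it relative to baseline. Each rabbit's mean over 14 minutes will count as one observation. Haemoglobin dominates absorption at this wavelength, so any gain may be small, and it must exceed the vehicle group's drift to count.

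The pilot can go ahead in albinos. If either dose gives reproducible retinal enhancement, the lower effective one should carry over to Dutch Belted rabbits with the same depth gating.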